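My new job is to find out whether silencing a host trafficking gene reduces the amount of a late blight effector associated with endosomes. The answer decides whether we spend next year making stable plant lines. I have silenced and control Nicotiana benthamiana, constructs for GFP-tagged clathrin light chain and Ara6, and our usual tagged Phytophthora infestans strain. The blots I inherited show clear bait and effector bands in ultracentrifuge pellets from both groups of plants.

Before I can detect a decrease, I need solid recovery from control plants. Those inherited bands do not promise it, because bait and effector can share a pellet while sitting on different vesicles. If I capture only from 100,000 × g material, I could compare two nearly blank lanes and wrongly drop the gene.

The 30,000 × g pellet should be my main input. Effectors co-purify mostly from there, probably because plant clathrin stays on vesicles as far as the larger early endosomes.

Here is my order of work.

1. I will express each bait separately in both groups, inoculate densely and harvest after three to four days, since loaded vesicles are scarce.
2. I will homogenize without detergent, clear debris, collect the 30,000 × g pellet and spin the remaining liquid at 100,000 × g.
3. I will resuspend the pellets in detergent-free buffer and run separate anti-GFP captures, giving the slower pellet priority if supplies run short.
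4. Using equal tissue, I will compare eluted effector both as a total and divided by captured bait. Endosomal markers cannot choose for me, as both captures recover them.
5. I will then compare silenced and control plants in the confirmed fraction, across independent batches with similar infection levels.

For specificity, a similarly tagged secreted protein that stays outside cells must disappear on capture, along with endoplasmic reticulum, Golgi and chloroplast markers. Effector expressed in the host cytoplasm without its signal peptide should precipitate with a known partner and with neither bait. Fluorescent puncta should take up FM4-64 and disperse in Triton X-100 while the bait protein remains.

Support for the slower pellet is qualitative and covers few effectors. Silencing might also change how compartments sediment, so I will inspect both fractions in both groups. Without protease protection or similar evidence, my recommendation will speak only of altered association.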